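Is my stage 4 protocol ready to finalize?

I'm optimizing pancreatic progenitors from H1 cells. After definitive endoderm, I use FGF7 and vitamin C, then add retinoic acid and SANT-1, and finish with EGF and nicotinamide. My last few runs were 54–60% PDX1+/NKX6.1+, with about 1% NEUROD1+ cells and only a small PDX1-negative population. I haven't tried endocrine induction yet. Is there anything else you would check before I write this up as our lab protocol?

Check for CDX2 inside your double-positive population. You list no BMP inhibitor, and without one, PDX1+/NKX6.1+ cells can themselves express intestinal genes. Percentages like yours are compatible with either strong C-peptide induction or nearly none. Examining the PDX1-negative cells won't reveal this, and 1% NEUROD1 is no comfort, as productive protocols can have more premature endocrine cells than unproductive ones.

1. At the end of stage 4, stain one sample for PDX1, NKX6.1 and CDX2. Include definitive endoderm to define negative staining.
2. Display CDX2 against NKX6.1. Take the number of cells positive for all three markers and divide by the number positive for PDX1 and NKX6.1. This ratio matters most, because even a good culture may have CDX2 outside the NKX6.1+ population.
3. Aim for plentiful progenitors that mostly lack CDX2. There is no established pass mark, so build one for your line by tracking the ratio against final yield.
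4. If the ratio is high, add 50 ng/mL Noggin from the start of stage 2 to the end of stage 4. Require both lower CDX2 and maintained PDX1/NKX6.1. Shorter courses tend to miss one of these goals, and stage 2 Noggin can cost some lines progenitors.
5. Induce each promising condition beside your current recipe, using identical endocrine media. NEUROD1 and NKX2.2 at about three days give an early indication. Confirm with C-peptide+/NKX6.1+ yield before finalizing anything.

Do that last step even if CDX2 is low. Using 100 nM LDN193189 in stage 2 alone can make stage 4 look just as good as continuous Noggin does, while leaving endocrine differentiation unimproved. Whether the drug or the timing explains this is unknown.

The evidence for the Noggin fix is thin, and CDX2 may only be a marker of the trouble. Your progenitors might also prefer different induction cues, and none of this establishes maturity or performance after transplantation.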